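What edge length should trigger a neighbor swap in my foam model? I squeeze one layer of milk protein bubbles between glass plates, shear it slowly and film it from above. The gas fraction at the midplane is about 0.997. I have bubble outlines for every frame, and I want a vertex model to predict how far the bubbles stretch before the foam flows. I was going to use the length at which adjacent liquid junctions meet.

Best answer: Check that choice in your movies first. In dense, confined emulsions, even non-adhesive contacts can collapse abruptly with about one junction width of flat film remaining. Waiting for junctions to meet then makes a model yield too late. That evidence comes from one emulsion system, so your foam needs its own calibration.

Track flat length, junction width and junction center separation through many swaps. Use the center separation where rapid collapse begins as your cutoff. Repeat at different frame and shear rates, then confirm that simulated and filmed bubbles yield at the same elongation.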